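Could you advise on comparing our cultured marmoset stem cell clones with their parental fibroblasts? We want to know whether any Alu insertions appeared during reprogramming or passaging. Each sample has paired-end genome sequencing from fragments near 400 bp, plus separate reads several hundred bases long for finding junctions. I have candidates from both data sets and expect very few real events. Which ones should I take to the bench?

First, filter by location using two different rules. Reject any candidate within 200 bp of a 7SLRNA annotation. Reject candidates supported solely by pairs if they lie within one fragment length of a reference Alu, using an upper percentile of your measured lengths.

The usual small margin around Alus is inadequate when real events are scarce. It overlooks 7SL loci, which resemble Alu through common descent but carry the RepeatMasker class srpRNA. It also admits normal pairs of atypical length that enter a reference Alu and suggest an insertion hundreds of bases off.

Your long junction reads are unaffected by fragment length, so exempt uniquely anchored ones from the wide Alu mask, though never from the 7SL mask. Leave other repeat families alone, and demand two supporting fragments per side for pair calls.

Neither distance has been optimised. Plot candidate density against distance to each annotation for each evidence type, and adjust until the excess is gone, watching for losses of known insertions. Confirm clone-specific survivors by PCR alongside parental DNA, especially those interrupting genes.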